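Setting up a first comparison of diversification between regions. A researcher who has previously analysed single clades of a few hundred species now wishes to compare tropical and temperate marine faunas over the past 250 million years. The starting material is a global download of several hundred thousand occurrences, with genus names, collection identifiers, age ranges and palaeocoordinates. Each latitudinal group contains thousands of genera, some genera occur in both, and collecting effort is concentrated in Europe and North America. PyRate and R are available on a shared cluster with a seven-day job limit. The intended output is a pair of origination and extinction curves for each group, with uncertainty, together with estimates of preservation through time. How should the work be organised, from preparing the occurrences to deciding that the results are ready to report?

The main analysis is best done in R with stage-binned, spatially standardised rates, keeping PyRate for checks. With the default sampler, full PyRate runs at this scale are unlikely to converge within seven days, and no sampler removes the geographic bias.

1. Clean the occurrences. Resolve synonyms and homonyms, remove non-marine and uncertain genera, and keep one record per genus per collection. Assign records to stages on one timescale, setting aside those too coarsely dated. The divDyn Phanerozoic vignette is a useful template.
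2. Assign occurrences by palaeolatitude under one plate model, using 0 to 30 degrees for tropical and 30 to 60 for temperate.
3. Classify genera by latitudinal affinity relative to sampling, leaving those without a preference as a third group. Use their global ranges, so that regional retreat is not counted as extinction. If migration is itself the question, use PyRate's DES model on selected clades.
4. Map coverage by stage, then subsample equal-area cells and collections to common quotas within regions of similar extent, using divvy. Leave gaps where coverage is inadequate.
5. Calculate second-for-third origination and extinction rates in divDyn, with three-timer completeness as the preservation measure. Pradel capture-mark-recapture models are preferable if sampling covariates are needed.
6. Repeat 500 to 1,000 times as array jobs, bootstrapping genera as well as subsampling, and calculate the tropical minus temperate difference within each replicate. Pilot the whole pipeline on bivalves first.
7. Run PyRate's default sampler on several clades of a few hundred genera, with -A 4, -mG, stage-level -qShift and ten age replicates. Time a short run to size the jobs, and require effective sample sizes above 200.
8. To check whole groups, use the faster Gibbs sampler without -mG, stating that this ignores preservation differences among genera. With -mG, Gibbs runs can look stable without converging. Before pooling, overlay the replicates' preservation rates, and test large disagreements with independent chains on identical ages. Gibbs lowers rate resolution, so pass the -ginput times to LiteRate for the curves.

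The results are ready when more replicates no longer move the intervals, simulations with equal rates and the observed sampling produce no spurious contrast, and the conclusions survive shifting the boundary by five degrees and omitting Europe and North America in turn. Include Permian occurrences as a buffer and omit the last few stages, since these estimators need neighbouring bins.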